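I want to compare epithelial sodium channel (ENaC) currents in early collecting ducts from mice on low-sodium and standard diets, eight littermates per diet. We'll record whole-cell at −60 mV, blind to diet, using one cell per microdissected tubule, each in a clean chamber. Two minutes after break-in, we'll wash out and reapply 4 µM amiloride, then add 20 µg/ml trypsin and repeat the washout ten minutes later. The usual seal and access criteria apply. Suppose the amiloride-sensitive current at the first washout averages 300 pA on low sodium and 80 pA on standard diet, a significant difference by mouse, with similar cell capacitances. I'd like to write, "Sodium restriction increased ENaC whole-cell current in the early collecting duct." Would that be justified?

The proposed sentence claims that diet changed a measured current. A real increase in ENaC activity would produce the described result, so the issue is whether anything else could plausibly give 300 pA against 80 pA under this protocol.

The first consideration is the identity of the current. Amiloride blocks ENaC with a half-maximal concentration near 0.1 µM, so 4 µM should remove well over 90% of it. Sodium–hydrogen exchange is less sensitive and electroneutral. A seal leak would subtract out, and gradual drift would not follow both the removal and the return of the drug.

Trypsin deserves attention because it activates ENaC by cleavage, which could obscure the native difference between diets. However, the reported values come from the first washout, before it is added. Each recording also uses a new tubule in a clean chamber, which removes the route by which an earlier application could affect a later cell. Rundown over the following ten minutes might complicate the trypsin comparison, but cannot alter a measurement already taken at the same early time in both groups.

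Larger cells could carry more current without any change in channel activity per unit membrane, but the similar capacitances exclude size as the explanation for a nearly fourfold difference. Voltage error is also too small. At an illustrative access resistance of 10 MΩ, 300 pA produces an error of 3 mV, and this would slightly understate the larger current.

Sampling could matter, since ENaC activity varies along the distal nephron and between cells. Blinding prevents the operator from choosing sites or accepting recordings according to diet, littermates limit background differences, and testing by mouse avoids treating cells from one animal as independent.

Finally, whole-cell recording in an isolated tubule does not establish sodium reabsorption in the living animal, and this comparison does not separate channel number from open probability. The sentence claims neither.

None of these alternatives accounts for the difference. Given those results, "Sodium restriction increased ENaC whole-cell current in the early collecting duct" would be justified as written, and the experiment should proceed as planned.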